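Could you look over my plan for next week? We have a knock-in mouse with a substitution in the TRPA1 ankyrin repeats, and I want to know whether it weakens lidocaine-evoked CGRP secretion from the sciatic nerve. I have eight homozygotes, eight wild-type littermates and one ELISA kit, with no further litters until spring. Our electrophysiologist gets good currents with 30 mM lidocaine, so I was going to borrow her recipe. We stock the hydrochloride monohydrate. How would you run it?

Stimulate all of your nerves with 10 mM lidocaine. At that concentration secretion depends almost entirely on TRPA1 and TRPV1, and a dead TRPA1 should cost you more than 90% of the signal.

Your colleague's concentration suits current recordings, but it would probably hide your phenotype. Going up to 30 mM lowers wild-type secretion while raising secretion from nerves that lack the channels. That extra release continues without external calcium, and roughly half of what remains then relies on internal stores. Even a double knockout can look normal. With so few animals, I would not divide them between concentrations.

1. Gas synthetic interstitial fluid (SIF), containing 1.5 mM calcium, with carbogen.
2. Weigh 28.9 mg of your monohydrate per 10 mL of SIF, and verify pH 7.4 once it has dissolved.
3. Rest the dissected nerves in SIF for half an hour at 32°C.
4. Keeping that temperature, move each nerve through four tubes for five minutes apiece. The first two hold SIF, the third holds lidocaine and the last holds SIF. Do not give a second challenge, as the response can desensitise.
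5. Run the ELISA and calculate evoked CGRP as tube three minus tube two.
6. Compare genotypes with a Mann–Whitney test. If you use both nerves from a mouse, average them first.

Your littermate controls should respond strongly. An almost flat response in the knock-ins would fit severe loss of function, and a smaller drop would fit partial impairment. A flat response cannot show that TRPV1 is unaffected, because the two contributions do not add up separately.

Should you have nerves left over, try the stimulus in calcium-free SIF, where it ought to fail. That check matters more if you change anything, since only these two concentrations and five-minute exposures have good support, and the point where the mechanism shifts is unknown.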